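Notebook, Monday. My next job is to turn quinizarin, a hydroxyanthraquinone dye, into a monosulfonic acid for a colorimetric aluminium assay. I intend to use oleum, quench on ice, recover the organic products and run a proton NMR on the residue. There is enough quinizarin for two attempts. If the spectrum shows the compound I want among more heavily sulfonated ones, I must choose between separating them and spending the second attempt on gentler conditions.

Before choosing, I need to know whether that mixture lasts. With emodin, another hydroxyanthraquinone, it doesn't. The di- and trisulfonated products in its worked-up oleum crude lose their extra groups within about three hours in acetonitrile/hexane at room temperature, leaving one monosulfonic acid. I can't assume that for quinizarin. If it does behave that way, though, I could waste my last starting material replacing a perfectly usable batch.

Here is what I'll do.

First, I'll weigh two equal portions of well-mixed crude straight after workup. One gets a known amount of internal standard and an immediate quantitative proton spectrum.

Next, I'll stir the other in acetonitrile/hexane for three hours at room temperature. I'll evaporate the entire portion without heat, so that nothing is left behind in either liquid layer or as solid, and measure it with the same amount of standard.

Then I'll compare each compound's integral per proton against the standard. Percentages of the mixture won't do, since the spectrum would also look cleaner if the unwanted compounds simply dropped out of solution.

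If the monosulfonic acid increases as the others fade, I'll treat the whole batch before purifying. If the change is partial, I'll follow it longer, and if quinizarin itself grows in, I'll shorten the time. If signals disappear with no gain in product, I'll look for precipitate or decomposition. If nothing moves, I'll separate the mixture or change the sulfonation. Whatever I isolate will need carbon and two-dimensional NMR.

My benchmate, reading this, asks, "Does anyone actually know why emodin drops those groups?"

I can only offer a possibility, which is hydrolysis by acid and water left from the workup. The cause is unsettled, so I can't use it to predict what quinizarin will do. I'll measure the two portions and keep the second attempt in reserve.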